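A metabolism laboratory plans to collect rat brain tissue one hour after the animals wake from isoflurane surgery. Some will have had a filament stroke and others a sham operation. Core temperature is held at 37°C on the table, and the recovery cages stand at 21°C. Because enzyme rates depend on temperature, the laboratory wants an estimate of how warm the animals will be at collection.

Start from heat balance: temperature change per minute equals (production + external heating − loss) divided by heat capacity, with heat flows expressed per minute. Isoflurane lowers production and raises skin loss, while the pad covers the deficit. Remove the pad and that deficit persists, despite rapid anesthetic clearance. Expect roughly 34.5°C around 45 minutes after waking, even in controls, so collection falls near the trough. Add no automatic fever term, since even warmed hypertensive rats with strokes run around 37–38°C. The dip is inferred for stroke animals, so verify it with implanted loggers sampling every five minutes.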